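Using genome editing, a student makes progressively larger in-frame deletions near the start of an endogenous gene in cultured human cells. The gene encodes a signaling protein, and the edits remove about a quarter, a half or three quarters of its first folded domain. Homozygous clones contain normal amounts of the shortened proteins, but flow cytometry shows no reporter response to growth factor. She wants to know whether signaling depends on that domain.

**Do three unresponsive alleles establish a requirement?**

They do not. Each leaves a domain fragment that could misfold or inhibit the remaining protein despite normal abundance, so all may share one artifact.

**Which edit should come next?**

She should remove the whole domain in frame, trying several nearby boundaries, and compare responses with unedited and knockout cells.

**What if this larger deletion signals again?**

Once confirmed in independent clones, even partial recovery shows that signaling in these cells can occur without the domain. She should report the percentage of normal response retained.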